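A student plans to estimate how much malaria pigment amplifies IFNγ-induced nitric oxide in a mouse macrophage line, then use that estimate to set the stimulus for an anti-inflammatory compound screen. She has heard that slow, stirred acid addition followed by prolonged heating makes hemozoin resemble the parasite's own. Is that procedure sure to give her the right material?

**1. Does controlled synthesis reproduce natural size and crystallinity?**

Yes. She can verify her batch by finding uniform 0.8–1.0 µm crystals by scanning electron microscopy and (031) and (131) X-ray peaks roughly 0.3° wide at half height (Cu Kα, depending on the instrument). Infrared bands will not settle it.

**2. Can a quicker precipitation really change the amplification?**

Yes. Hurried or unstirred acidification produces aggregated nanocrystals that outdo an equal mass of parasite-sized synthetic crystals, in one mouse macrophage line at any rate. There, 50 µg/ml can as much as triple the nitric oxide response instead of roughly doubling it, although the margin is uncertain. Her screen could end up tuned to one batch.

**3. Will verified crystals necessarily act like natural pigment?**

No. Nor can she presume that synthetic material errs high, because acid-precipitated hemozoin of unknown size can yield less nitric oxide than natural pigment in IFNγ-treated mouse lines. She should compare the two at equal heme doses, screen with her batch if they agree, and otherwise report the discrepancy and confirm hits using natural pigment.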